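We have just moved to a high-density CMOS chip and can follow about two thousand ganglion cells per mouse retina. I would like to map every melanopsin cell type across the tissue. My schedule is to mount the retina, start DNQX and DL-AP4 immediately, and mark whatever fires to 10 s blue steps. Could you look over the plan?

Your drugs go in first, removing the synaptic drive that weak melanopsin currents probably need to affect spiking. Whatever the electrode density, you could miss two thirds of candidates. Before drugs, interleave melanopsin-high and melanopsin-low 10 s steps, matched for both cone opsins and both saturating rods. Select units with extra late or post-step firing to the high spectrum (p < 0.0025) without an equivalent onset increase. Then run your blockade and map cells passing either test as putative, since the groups scarcely overlap. Labs report mixed results, so check against melanopsin knockouts.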